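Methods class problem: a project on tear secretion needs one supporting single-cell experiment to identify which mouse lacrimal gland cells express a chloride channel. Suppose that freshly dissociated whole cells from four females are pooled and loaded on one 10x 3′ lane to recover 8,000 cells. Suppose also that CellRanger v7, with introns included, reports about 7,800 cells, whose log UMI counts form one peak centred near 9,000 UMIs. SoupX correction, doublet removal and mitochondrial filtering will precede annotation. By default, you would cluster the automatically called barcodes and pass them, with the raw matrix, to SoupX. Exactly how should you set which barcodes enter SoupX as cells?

I need to decide whether the automatic calls put the boundary between cells and soup in the wrong place. Dissociation will rupture some acinar cells and release abundant secretory transcripts, so empty droplets could carry enough RNA to be called as cells. If that were happening on a large scale, I would expect substantially more calls than the 8,000 targeted, or a second peak at low counts. I have about 7,800 calls and one peak near 9,000 UMIs, which fits intact cells and gives me no valley in which to place a manual cutoff.

Real cells could also fall on the other side of the boundary. Small immune or stromal cells contain much less RNA than acinar cells, but CellRanger tests lower-count barcodes against the ambient profile to rescue such cells, and counting introns helps them. A stricter UMI floor would preferentially discard them, while forcing 8,000 calls would just admit marginal barcodes. Cells destroyed during dissociation cannot be recovered by either adjustment.

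Next, the uncalled barcodes reach SoupX through the raw matrix. It estimates the soup from droplets below roughly 100 UMIs by default, so a missed cell with several hundred would not enter that estimate. Among the called barcodes, doublets and damaged cells could blur the clusters, but SoupX needs only broad groupings, and both will be filtered before annotation. Pooling four females adds no separate problem, since the single lane has one shared soup.

Finally, channel transcripts from lysed cells could make the wrong population look positive. That contamination sits inside real cell droplets, so moving the calling threshold would not remove it, and it is what the planned correction addresses.

I see little risk in the default. I will use all of the roughly 7,800 barcodes in CellRanger's filtered matrix, cluster them, and give SoupX that matrix, the cluster labels and the full raw matrix, with no extra UMI cutoff or forced cell number.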